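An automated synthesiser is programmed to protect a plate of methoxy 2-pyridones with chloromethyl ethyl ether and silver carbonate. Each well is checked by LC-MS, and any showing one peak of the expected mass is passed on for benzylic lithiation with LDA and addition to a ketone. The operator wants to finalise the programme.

Attack through oxygen or nitrogen adds identical mass, so one peak cannot identify the site. With this electrophile, silver can give exclusively N-alkylation, and low polarity favours it too. The cleanest wells may therefore hold the N-isomer, which can colour normally with LDA without adding to ketones. It follows that both recipe and check must change. Replace silver with diisopropylethylamine in DMF, anticipating roughly 4:1 O to N. Because generality is uncertain, separate each product and look for the O-linked methylene carbon near 91 ppm; 71–78 ppm suggests nitrogen.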